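# Checking expression boundaries in whole-mount in situ hybridization

When you map where a transcript's domain ends, or whether two domains overlap, colorimetric staining can show a shorter domain than fluorescence does. In *Callitriche japonica* leaf primordia, colorimetric SPCH signal appears only at the very base. Tyramide-amplified fluorescence with clearing and confocal imaging also shows SPCH in apical cells, overlapping the MUTE domain. Taking the stain's edge as the boundary could therefore understate both domain and overlap.

## Why the patterns may differ

Lower colorimetric sensitivity is one possible explanation. Another is developmental stage, since SPCH expression changes as primordia grow. The protocols also differ in hybridization, antibodies, clearing and optics. Running both side by side on matched material will settle whether the detection method matters.

## What to do

1. Following the fluorescence protocol, prepare and hybridize one batch of size-matched primordia with the same DIG-labelled probe.
2. Split the batch at detection into usual colour development, longer development and fluorescence, each with its own sense control.
3. For fluorescence, copy the working package before varying its parts: mouse anti-DIG and goat anti-mouse antibodies, Alexa Fluor 488 tyramide amplification, two days in 1% Calcofluor White in ClearSee, then confocal imaging.
4. Compare boundaries, counting fluorescence only where it forms clustered granular dots absent from sense controls.

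If extra cells appear only with fluorescence, detection or imaging is implicated. If longer development reveals them too and its sense control stays blank, that cheaper change may suffice. If all boundaries match, usual colour development places the boundary as well as fluorescence does for that probe, stage and preparation.

## How far this reaches

The shorter colorimetric domain occurs with SPCH in *C. japonica* leaf primordia. Don't assume that it carries over to other genes, organs or species. Fluorescence can also miss expression: a FITC-labelled probe can fail where its DIG-labelled version works. A blank region by either method does not prove absence.

## When colorimetric staining is still right

Colorimetric staining detects scattered MUTE cells in *C. japonica*, so it does not miss isolated cells in general. It also agrees with fluorescence on the broad position of SPCH in *C. palustris*. A clear stain with a blank sense control remains evidence of expression in that region.

## The decision

Keep colorimetric staining for showing that a region expresses a gene. When your conclusion depends on where expression stops, run the split-batch check first. If the usual stain falls short, try the fluorescence package for mapping, unless longer development recovers the same cells.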